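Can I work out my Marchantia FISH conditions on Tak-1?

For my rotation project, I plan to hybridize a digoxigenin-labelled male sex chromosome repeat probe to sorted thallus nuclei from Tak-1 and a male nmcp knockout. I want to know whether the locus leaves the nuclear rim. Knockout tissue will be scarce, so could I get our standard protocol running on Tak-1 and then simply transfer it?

Best answer: Routine formaldehyde fixation leaves this repeat detectable in Tak-1 but invisible in nmcp nuclei. A successful practice run would therefore give you false confidence.

Drop to 0.1% formaldehyde for both plants before extracting nuclei, with the same duration and temperature. That brings the knockout signal back. Improved probe access is one possible explanation, though a general gain in brightness could also account for it. Check that Tak-1 keeps its usual pattern. If your knockout still shows nothing, hold off on claiming a deletion and hybridize chromosome spreads with a Tak-1 control.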